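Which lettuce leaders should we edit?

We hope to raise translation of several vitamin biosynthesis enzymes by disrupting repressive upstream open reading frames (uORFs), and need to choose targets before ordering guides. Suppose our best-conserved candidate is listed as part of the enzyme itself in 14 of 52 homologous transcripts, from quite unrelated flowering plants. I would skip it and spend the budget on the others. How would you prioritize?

Records like those appear when a transcript model joins the upstream sequence to the main ORF, probably through alternative splicing, though that cause is not certain. They occur even for a real regulator: one flowering-plant family is fused in about a quarter of its records. Skipping your candidate could thus lose a good target.

Score each candidate as fused / (fused + separate), using ten or more transcripts, and shortlist conserved ones below 0.3. That is a usable threshold, not a proven winner among filters. Yours would be 0.27, where suspected protein fragments also fall, so it remains unresolved.

The first test I would try is a reporter carrying the native leader, alongside one with the conserved region frameshifted and the frame restored before the stop codon. Normalize activity to a co-transfected control, then divide by normalized reporter mRNA. Higher translation from the mutant indicates sequence-dependent repression and supports editing. No increase still leaves regulation under other conditions possible.

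Keep this candidate on the shortlist, and run the reporter before buying its guides.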